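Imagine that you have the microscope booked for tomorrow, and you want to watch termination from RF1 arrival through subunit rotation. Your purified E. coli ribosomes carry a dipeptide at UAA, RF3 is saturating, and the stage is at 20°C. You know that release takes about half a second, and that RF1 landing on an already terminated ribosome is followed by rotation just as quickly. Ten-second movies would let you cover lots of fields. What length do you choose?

Record for six minutes at ten frames per second, and time rotation from each ribosome's first RF1 binding. That first wait averages about 30 seconds here, so ten-second movies would miss most rotations. Why does adding your two numbers fail? First termination includes a delay that peptide release doesn't explain and that rebinding skips entirely. At 30°C it would cost you only about a second, but you're working at 20. So hold that temperature steady, choose dyes that comfortably outlast the wait, and start the camera before RF1 goes in.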